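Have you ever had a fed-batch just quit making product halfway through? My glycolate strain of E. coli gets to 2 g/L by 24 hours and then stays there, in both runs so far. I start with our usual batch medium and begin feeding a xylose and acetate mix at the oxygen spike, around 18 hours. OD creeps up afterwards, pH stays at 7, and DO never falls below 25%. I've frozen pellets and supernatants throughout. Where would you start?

I'd start by running those supernatants on HPLC for xylose, acetate and glycolate. Production stops within six hours of feeding, so my first suspect is that the feed isn't being used as intended. In order of likelihood:

- If acetate is climbing towards 5 g/L, you're feeding faster than the cells can use it and inhibiting them. Halve the rate and feed the two substrates separately, keeping acetate below about 2 g/L.
- If both substrates accumulate, also test ammonium and phosphate, since batch medium often runs short on a carbon-only feed. Supplement whichever is low, add magnesium and trace metals, and use ammonia as your base.
- If both stay near zero, the feed may only cover maintenance and slow growth, so raise it stepwise. Glycolate may also be getting eaten, so check whether glcD is deleted.
- If substrates and nutrients look fine, suspect lost expression. Compare pellets from 18, 24 and 36 hours by SDS-PAGE and plasmid qPCR, then use fresh transformants or reinduce accordingly.

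Calculate total grams of glycolate as well, because dilution by feed can hide continued production.

Next run, pause the feed briefly at the plateau. A sharp DO rise means carbon limitation, while no response suggests substrate has built up. Also move some washed cells into fresh medium. If production resumes, the broth is the problem, and repeated batches will get you product while you fix it.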